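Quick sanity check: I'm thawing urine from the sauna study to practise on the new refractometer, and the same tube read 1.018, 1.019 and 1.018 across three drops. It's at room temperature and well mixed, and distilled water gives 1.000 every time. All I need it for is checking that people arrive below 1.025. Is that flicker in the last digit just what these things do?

Yes, that's normal. Most clinical refractometers resolve specific gravity to 0.001, so a sample sitting between 1.018 and 1.019 will land on either from drop to drop. With water reading 1.000 every time and your repeats agreeing that closely, there is nothing to fix. Record that tube as 1.018, comfortably below your cutoff.

On study days, check the zero with distilled water at the start, let each sample come to about room temperature and cover the prism fully without bubbles. Rinse and dry it between people, since leftover water pulls the next reading down. One reading is enough for most arrivals.

The flicker only matters right at the threshold, so decide now how you'll handle that. I'd take three readings for anything from 1.024 to 1.026 and use the middle value, with exactly 1.025 counting as a fail because your rule is to be below it. Asking people to drink about 500 mL of water two hours before each visit should keep failures to a minimum.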